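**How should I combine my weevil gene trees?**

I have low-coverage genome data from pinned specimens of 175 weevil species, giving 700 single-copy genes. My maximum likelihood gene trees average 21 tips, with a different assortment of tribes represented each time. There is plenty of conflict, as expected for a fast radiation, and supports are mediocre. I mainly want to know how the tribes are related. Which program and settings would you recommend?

Having 21 tips out of 175 means that your average gene is missing 88% of the species, and that should drive your choice. Many people would suggest hybrid weighted ASTRAL for mediocre supports. It does lead at 20–60% random missingness, but at about 80% it can trail unweighted ASTRAL-III, even with error-prone gene trees.

Here is what I would do.

1. Confirm the coverage. Calculate 1 − tips/175 for each gene, and plot presence with species ordered by tribe. Yours sounds scattered. If genes turn out to be restricted to clades, favor support-weighted ASTRID, although its reliability there is only established up to a little under half missing.

2. Retrieve your original gene trees. Computing supports afterward can break polytomies among identical sequences at random. ASTRAL-III does not read supports, and you need not collapse weak branches.

3. **Run Asteroid and unweighted ASTER as well as ASTRAL-III.** This is the essential step. Asteroid generally comes closest of the three to the true tree.

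4. Watch your filtering. At 17 tips per gene you would be over 90% missing, where ASTRAL-III can get much worse. Feeding Asteroid's splits into its search recovers most of the loss.

5. If you want a fast additional opinion, run ASTRID with imputation of unobserved species pairs enabled. Read it skeptically beside the other three, since it is erratic on data this thin and is not statistically consistent under random deletion.

6. Compare the trees, and label any tribal relationship that changes between them as unsettled.

The 80% figure is a rough guide with little evidence behind it. Nobody knows whether weighting or the search algorithm is responsible, and more genes or newer releases could alter the order. To settle a close call, simulate genes along a believable weevil tree, apply your actual gaps, and infer trees and supports from the reduced alignments. Then score every method, including the weighted one, by Robinson–Foulds error on the same replicates.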